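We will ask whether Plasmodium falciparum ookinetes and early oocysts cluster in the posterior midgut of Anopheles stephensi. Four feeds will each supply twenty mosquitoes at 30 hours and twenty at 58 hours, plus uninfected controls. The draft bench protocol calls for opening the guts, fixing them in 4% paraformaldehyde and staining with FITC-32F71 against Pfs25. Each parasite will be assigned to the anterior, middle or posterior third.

We will replace the fixed sheets, because 32F71 apparently cannot recognise paraformaldehyde-fixed ookinetes. Heavily infected guts could map as empty while uninfected controls looked entirely correct. Since the evidence is limited, we will first compare fixed and unfixed portions of a known infected batch. The 30-hour maps will come from complete, oriented, Giemsa-stained 2 µm serial sections, with each parasite counted once. The 58-hour maps will come from intact, unfixed guts stained with FITC-32F71 without detergent. Blank maps followed by abundant day 10 oocysts in cagemates will be treated as failed detection.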